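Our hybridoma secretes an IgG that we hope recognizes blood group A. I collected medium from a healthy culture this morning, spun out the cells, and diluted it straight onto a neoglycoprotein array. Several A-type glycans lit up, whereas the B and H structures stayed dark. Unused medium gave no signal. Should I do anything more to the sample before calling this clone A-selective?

No further sample treatment is needed. False array specificity is a concern when purified IgG has been frozen without protection or eluted in strong acid. Yours went directly from culture to slide on the same day, so neither cause applies. Subtract background, average the replicate spots, and check that the preference for A over B and H holds across a few dilutions. Then confirm it by ELISA or by staining typed red cells. Binding to several related A structures supports the straightforward reading that this clone is A-selective among the glycans tested.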